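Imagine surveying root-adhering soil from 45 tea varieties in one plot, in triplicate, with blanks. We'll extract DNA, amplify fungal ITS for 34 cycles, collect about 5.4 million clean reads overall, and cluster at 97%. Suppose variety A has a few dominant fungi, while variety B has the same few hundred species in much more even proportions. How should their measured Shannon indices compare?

Shannon diversity depends on both richness and evenness. With the same species present, the more even community has the higher true index, so the question is whether processing could erase that difference.

Sequencing depth is the first candidate. Forty-five varieties in triplicate give 135 samples, averaging about 40,000 reads each. With a few hundred species, a reasonably even community supplies roughly a hundred reads per species. Some rare fungi in A may be missed, but they contribute little to Shannon, and missing them would slightly widen the expected gap. Depth would have to fall drastically to matter. Root fragments could divert reads to tea ITS, but removing plant sequences and comparing at a common fungal depth handles this unless the host overwhelms a library.

Extraction and amplification also do more than recover and copy DNA. Lysis favours some cell walls, carried-over humic substances and tea polyphenols inhibit polymerase, and primer matching, ITS length and ribosomal copy number weight species unequally. Thirty-four cycles can compound these biases and add chimeras. However, both varieties contain the same species and receive the same treatment, so the weighting is largely shared. Reversing the order would require A's dominant fungi to be nearly invisible, or a few of B's to be amplified enough to swamp hundreds of others. Moderate distortion is likely, but nothing here suggests either extreme. Reagent contaminants should be minor against soil DNA and will show in the blanks.

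Finally, clustering at 97% merges some close relatives, but it would have to collapse most of B's diversity into a few units to remove the contrast.

Variety B should therefore have the clearly higher measured Shannon index. As rough illustrations using natural logarithms, 300 fairly even species might give 4.5 to 5.5, against a ceiling of 5.7, while strong dominance by a few might give 2 to 3.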